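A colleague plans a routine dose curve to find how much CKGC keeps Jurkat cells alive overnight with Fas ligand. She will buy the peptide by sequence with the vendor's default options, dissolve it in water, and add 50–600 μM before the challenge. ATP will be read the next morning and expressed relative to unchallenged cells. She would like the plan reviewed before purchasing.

The vendor's default options usually leave both ends of a peptide free. CKGC in that state has been described as severely damaging to cells, at doses that were not specified. A flat curve could therefore mean either no activity or rescue cancelled by injury.

The protection known in a human T-cell line comes from N-acetylated, C-amidated CKGC pretreated with dithiothreitol (DTT). It begins near 400 μM, and ATP is close to normal at 600 μM. She should request both modifications and verify them on the certificate, doing likewise for a serine control.

Her plan also needs the pretreatment, which is 30 minutes at 37°C with DTT in water. Without it, even capped peptide fails to preserve ATP in those cells. Every control should receive the same final DTT.

Any uncapped batch would first need an overnight plate without ligand, covering 10–600 μM, with ATP and dead-cell staining showing roughly 90% of vehicle viability or more at her doses.

I recommend approval once the purchase specifies both caps and the protocol includes pretreatment.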